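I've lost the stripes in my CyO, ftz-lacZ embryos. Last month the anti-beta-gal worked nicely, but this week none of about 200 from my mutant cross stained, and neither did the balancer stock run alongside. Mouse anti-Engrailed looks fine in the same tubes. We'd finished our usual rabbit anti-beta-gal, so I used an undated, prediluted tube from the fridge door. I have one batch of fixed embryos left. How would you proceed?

I'd replace the anti-beta-gal before touching that last batch. Diluted antibody can die in the fridge, and the blank balancer stock points away from your cross. Good Engrailed staining shows that fixation and permeabilization were fine.

The other suspect is your anti-rabbit secondary, which the mouse Engrailed stain doesn't test. It's also possible that the mystery tube wasn't raised in rabbit.

Borrow or buy a proven anti-beta-gal, and fix an overnight collection from the balancer stock for testing. Stain half with the new primary and your current secondary, and half with the new primary and an anti-rabbit that worked recently for someone else. Stripes in both convict the old primary, while stripes only in the second mean your secondary needs replacing. If both are blank at germ band extension, check any detection reagents or imaging settings specific to that channel, then confirm that the stock carries lacZ by X-gal staining fresh, briefly fixed embryos that haven't seen methanol.

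Meanwhile, your last batch will keep for months in methanol at -20°C. Once the control works, stain half, with balancer embryos alongside, and set the cross up again now as insurance.

If you still have this week's embryos, wash them and restain with the working antibody, since they may be recoverable. Just don't score them as mutants because they lack stripes.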